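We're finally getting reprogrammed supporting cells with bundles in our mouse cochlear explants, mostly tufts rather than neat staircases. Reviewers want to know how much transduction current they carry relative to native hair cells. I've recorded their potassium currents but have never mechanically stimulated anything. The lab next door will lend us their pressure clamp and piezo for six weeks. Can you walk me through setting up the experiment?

Use the pressure clamp to drive a fluid jet. A piezo-driven probe contacts tufts unevenly and can underestimate their current, so reserve it for fast kinetics on tidy bundles.

Fill a pipette with a 5 to 10 µm tip with bath solution, position it about 10 µm from the bundle, and null resting flow by watching debris. Patch with a caesium-based internal at -80 mV in 1.3 mM external calcium. Apply 50 ms steps of both polarities, increasing pressure until the current plateaus, but go gently, since crowded bundles can split before all their channels open. Tufts may lack an obvious axis, so try another direction before calling one unresponsive. If they won't saturate safely, try an excitatory step between two identical, gentle sinusoidal bursts. A larger second response suggests missed current. This is untested in converted cells, so check against native cells and bursts without the step.

Spend the first fortnight on native cells, aiming for roughly 0.5 to 1 nA in neonatal outer hair cells. Then interleave lineage-labelled converted cells with native cells matched for cochlear position and culture time, aiming for 10 to 15 each across at least four animals. Keep streptomycin and other aminoglycosides out of the cultures, since they block the channels.

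Report saturated peak-to-peak current, capacitance and the fraction responding, treating unsaturated responses as lower bounds. Confirm a subset by reversible block with 100 to 200 µM dihydrostreptomycin, including it in the jet. If responders are scarce, brief FM1-43 exposure in sister explants will help you identify the most promising culture age.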